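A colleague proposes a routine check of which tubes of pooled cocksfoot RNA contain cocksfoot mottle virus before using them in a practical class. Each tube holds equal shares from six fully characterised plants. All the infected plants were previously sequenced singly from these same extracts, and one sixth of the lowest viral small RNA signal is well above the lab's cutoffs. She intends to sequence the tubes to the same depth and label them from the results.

Viral small RNA reads in grass pools do not track how many plants are infected. With uncharacterised field material, even a largely positive pool can look empty, and every pool needs RT-PCR before a negative is accepted. These tubes, however, come with a measurement for each infected plant, and the weakest still passes easily when diluted sixfold. She is not borrowing a detection limit from some other pool, and any tube containing an infected extract will show it. She should sequence and label the tubes as proposed.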